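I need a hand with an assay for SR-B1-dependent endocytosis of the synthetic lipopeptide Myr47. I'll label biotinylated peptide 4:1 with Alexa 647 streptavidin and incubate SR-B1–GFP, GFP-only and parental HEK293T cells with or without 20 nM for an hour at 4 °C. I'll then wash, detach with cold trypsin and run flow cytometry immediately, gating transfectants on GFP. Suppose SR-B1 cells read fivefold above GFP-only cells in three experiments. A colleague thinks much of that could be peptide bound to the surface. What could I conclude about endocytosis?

Flow cytometry counts Alexa 647 whether it is on or inside a cell. At 4 °C, receptor binding continues while endocytosis essentially stops, and cold detachment followed by immediate reading provides no period for uptake.

The GFP-only comparison cancels autofluorescence and nonspecific sticking, but it cannot cancel binding to the extra SR-B1, which is precisely what differs between the cells. Surface binding alone could readily give a fivefold difference.

Trypsin might appear to remove that contribution, but stripping would have to be nearly complete and has not been demonstrated. It works slowly in the cold, streptavidin resists proteolysis, and a complex bearing up to four myristoylated peptides may hold on tightly. Detaching cells does not show that their surfaces are cleared.

The result would therefore support SR-B1-dependent binding of the peptide–streptavidin complex, with probably almost all the signal at the surface, and would establish nothing about endocytosis. To measure uptake, cells should be loaded cold, washed and shifted to 37 °C for roughly 5 to 60 minutes alongside a sample kept cold. A surface strip or quench must bring that cold sample near background. Protected signal that rises with warming, supported by confocal imaging, would then indicate internalization.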